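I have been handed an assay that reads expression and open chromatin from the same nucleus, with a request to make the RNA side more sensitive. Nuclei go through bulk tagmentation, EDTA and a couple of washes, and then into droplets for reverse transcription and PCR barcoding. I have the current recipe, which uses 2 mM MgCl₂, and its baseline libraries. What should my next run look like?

My instinct is to double the magnesium or incubate longer and count UMIs. But either can lower the ATAC fraction of reads in peaks (FRiP), which RNA counts would never reveal. Tn5 probably survives the cleanup, regains activity with magnesium and cuts DNA exposed by lysis. Loose adapters may act as primers too.

So I will go to 4 mM with two additions already in the master mix. One is a decoy duplex that my primers cannot amplify, at 1 µM final, to soak up enzyme. The other is an oligonucleotide complementary to the adapter, at 0.5 µM final, with its 3′ end blocked. I will start with 90 minutes at 42°C and fill the Tn5 gaps before any denaturation.

The mechanism is largely inferred and synergy is unproven, so I need my own check. I will divide one preparation among 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. After matching depth, I want the RNA gain intact and FRiP back near baseline. I must also confirm that the blocker leaves barcoding unharmed.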